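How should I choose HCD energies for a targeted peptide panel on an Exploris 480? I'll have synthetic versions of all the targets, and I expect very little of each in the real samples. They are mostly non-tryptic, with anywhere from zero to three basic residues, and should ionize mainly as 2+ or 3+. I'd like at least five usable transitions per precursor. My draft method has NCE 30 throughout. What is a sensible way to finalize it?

Measure the energy for each precursor, because leaving everything at 30 often costs signal. Start by counting Arg, Lys and His. Ions whose charge exceeds that count have lower optima as a group, so do those first. They are often the peptide's most intense form in LC-MS, too.

Infuse each standard and, for charges 1+ through 4+, step NCE from 4 to 42 by twos, with five scans at each value in random order. Don't trim the low end. An optimum can sit in the mid-teens even when you need five transitions, and a sweep beginning at 20 would miss it.

Rank the fragments that are three or more residues long, and pick the energy with the highest mean intensity for number five. Call it a clear improvement if it beats 30 by at least 1.5-fold, with p below 0.05 by one-sided Welch's test.

Then do the remaining precursors, since about a third of those gain as well. Skip shortcuts such as subtracting ten from everything, and give each charge state its own measured value.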